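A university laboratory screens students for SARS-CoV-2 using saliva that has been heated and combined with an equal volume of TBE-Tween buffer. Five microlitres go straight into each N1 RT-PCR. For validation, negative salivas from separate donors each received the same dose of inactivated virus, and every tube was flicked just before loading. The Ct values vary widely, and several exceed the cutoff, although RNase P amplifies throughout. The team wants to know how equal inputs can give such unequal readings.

A Ct value reflects both how much template enters a well and how well the reaction copies it. Without extraction, whatever is suspended in the saliva enters too, including particulates that probably inhibit the enzymes.

At full efficiency, product doubles each cycle. A delay d, equal to observed Ct minus expected Ct, therefore represents an apparent loss of 2^d. Seven cycles would mean 128-fold, enough to hide many positives.

Particles sink, while usable RNA remains in the liquid above them. Flicking undoes that separation. It follows that you should mix once on adding buffer, leave the tube upright for at least five minutes, and sample only the top layer.

Gravity cannot remove every source of interference, and RNase P is a different target that may amplify while N1 fails. Some misses will thus remain. Resolve failed spikes and suspicious negatives by extraction or swabbing.

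The mechanism is unproven, and experience varies among laboratories. Test the prediction by running each donor's spiked saliva in replicate, both flicked and settled, and comparing d and detection rates.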